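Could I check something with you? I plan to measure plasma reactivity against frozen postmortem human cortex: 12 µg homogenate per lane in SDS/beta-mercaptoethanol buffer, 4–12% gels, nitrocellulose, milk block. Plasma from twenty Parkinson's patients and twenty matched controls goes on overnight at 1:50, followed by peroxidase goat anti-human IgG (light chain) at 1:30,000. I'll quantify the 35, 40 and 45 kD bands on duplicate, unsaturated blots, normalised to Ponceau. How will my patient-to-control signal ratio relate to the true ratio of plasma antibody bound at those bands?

My first thought is that the cortex contains its donor's IgG, which your secondary will recognise. A few percent residual blood would give roughly 10–30 ng per lane, enough to detect, and a shared background would pull your ratio towards one. But SDS and mercaptoethanol separate IgG into heavy chains near 50 kD and light chains near 25 kD, and your secondary targets the latter. Interference would require substantial light-chain material at 35–45 kD, which is unlikely in a well-reduced sample, since proteolysis only makes light chains smaller. A secondary-only strip would confirm this.

Next I wonder whether anything runs out. Plasma at 1:50 supplies roughly 200 µg/mL IgG, but an autoantibody making up 0.01% of that would be only about 0.1 nM. An antigen making up 0.1–1% of your lane provides roughly 0.3–3 pmol, so I'd expect low occupancy at ordinary autoantibody affinities. An exceptionally strong plasma could saturate it, although that would understate circulating concentration while still reporting the amount bound.

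The secondary, assuming a 1 mg/mL stock, is about 0.2 nM, or 2 pmol in 10 mL, against probably femtomoles of bound antibody per band. Donor light chain adds a few tenths of a picomole per lane, but those narrow bands should capture little of the bath in a typical hour.

I therefore expect your patient-to-control ratio, after local background subtraction and within the linear range, to approximate the true ratio of antibody bound at all three bands. Donor IgG should appear separately near 25 kD.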